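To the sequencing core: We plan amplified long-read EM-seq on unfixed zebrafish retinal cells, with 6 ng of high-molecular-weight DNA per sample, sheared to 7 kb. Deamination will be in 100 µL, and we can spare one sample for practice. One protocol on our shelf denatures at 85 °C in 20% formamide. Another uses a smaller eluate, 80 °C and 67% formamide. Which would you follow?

Most people would first ask whether the starting DNA is too degraded for long reads, but unfixed, high-molecular-weight material answers that. We would look at the hot incubation, after which the sample is presumed to be as good as before. Molecules differ in what temperatures they can bear, so routine handling can change the population you end up measuring. Biophysicists meet this with the dye-labelled protein EF-Tu, which after freezing and thawing can give a spurious signal resembling its compact shape. Nobody knows why, so the resemblance is only one of pattern.

Your most exposed molecules are the long strands, which cannot amplify once broken between their adapters. Losing them would leave more duplicates and thinner CpG coverage, and extra PCR would not bring them back.

We recommend the second protocol. With human cell-line DNA it gives more library, apparently of greater complexity, probably because fewer long strands suffer heat damage. After protection and bead cleanup, elute in 6.6 µL and add 13.4 µL formamide. Incubate at 80 °C for 10 minutes, chill immediately, and make up the deamination without another cleanup, as APOBEC tolerates the carryover.

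For zebrafish the benefit is still an expectation, so divide your practice sample between the protocols and use equal PCR cycles. The 80 °C half should give more library and fewer duplicates at matched depth, with equally complete conversion of an unmethylated spike-in.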